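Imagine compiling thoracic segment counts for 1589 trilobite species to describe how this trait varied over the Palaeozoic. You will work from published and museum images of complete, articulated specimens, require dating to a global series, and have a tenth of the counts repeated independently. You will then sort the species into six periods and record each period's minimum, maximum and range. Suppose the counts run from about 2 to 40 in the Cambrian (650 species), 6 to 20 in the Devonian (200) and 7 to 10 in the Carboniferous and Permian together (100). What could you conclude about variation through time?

The ranges fall from 38 segments to 14 to 3, but I notice that the samples shrink too, and a range tends to grow with the number of species examined. Could 100 species simply miss the extremes that 650 reveal? They could easily miss a rare 40-segment form. To produce a span of only 7 to 10, however, nearly the whole underlying distribution would have to lie there. Even if only a tenth of species fell outside it, the chance of missing them all in 100 independent draws would be roughly 3 in 100,000. Related species are not fully independent, but Cambrian forms with two or three segments, or more than twelve, are common across many groups. Unequal sampling may exaggerate the contraction, but it cannot plausibly create it. Subsampling each interval to 100 species would show by how much.

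I also wonder about the specimens. Juveniles have fewer thoracic segments than adults, and requiring articulation favours certain animals and environments. Yet Cambrian counts of two or three are real adult values in agnostoids and eodiscoids, and even excluding those groups would leave a very wide range. Preservation would have to conceal almost every unusual late species while sparing unusual early ones, including long, delicate forms, which seems unlikely. Miscounts of a segment or two are much too small to matter.

I would conclude that the range of thoracic segment counts among species narrowed markedly over the Palaeozoic, from both ends, leaving late trilobites confined to about 7 to 10. These figures do not tell me whether the decline was steady, or why it happened. In particular, only proetides in the broad sense survived beyond the Devonian, so the loss of lineages could account for much of the narrowing without any tightening of developmental control within them.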